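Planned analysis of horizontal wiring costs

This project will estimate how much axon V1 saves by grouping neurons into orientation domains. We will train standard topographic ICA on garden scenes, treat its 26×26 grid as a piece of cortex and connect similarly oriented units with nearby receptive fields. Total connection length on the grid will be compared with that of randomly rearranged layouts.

Before costing any wiring, fit Gabors and draw each unit's orientation at its receptive-field center, without smoothing. This model's domains break up in that view, so savings on its grid may not describe cortex. Whether V1's domains stay intact there remains open, so breakup alone doesn't invalidate the model.

Test neighboring centers' orientation agreement against shuffled orientations, then repeat for equally dense artificial domains with V1-like size and scatter. If those clearly exceed chance and the model clusters similarly, proceed. Otherwise, report the savings for the model grid alone.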